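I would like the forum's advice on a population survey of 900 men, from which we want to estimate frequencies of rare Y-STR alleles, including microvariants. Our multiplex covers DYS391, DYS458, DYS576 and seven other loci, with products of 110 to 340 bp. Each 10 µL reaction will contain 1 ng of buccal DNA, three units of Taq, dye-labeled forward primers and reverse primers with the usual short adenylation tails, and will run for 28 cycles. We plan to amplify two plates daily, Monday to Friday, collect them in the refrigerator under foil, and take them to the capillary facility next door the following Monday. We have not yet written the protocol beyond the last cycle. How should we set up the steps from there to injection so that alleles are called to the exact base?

The usual ending would be a long final extension, cold storage and denaturation in formamide, so it is worth asking where that could cost you a base.

Incomplete adenylation leaves peaks one base short, but your tailed primers, modest template and ample Taq all favour completion, given a final extension. Ordinary stutter falls a whole repeat away, so it should not mimic a microvariant. Foil protects the dyes, and 110 to 340 bp is within single-base capillary resolution, with an allelic ladder correcting for mobility differences.

That leaves the wait. Friday's plates will sit for three days and Monday's for seven, with three units of Taq in only 10 µL. Taq survives cycling, dNTPs remain, and refrigeration slows the enzyme without necessarily stopping it. There is therefore a risk of further untemplated addition, producing shoulders or peaks a base too long. Your tails encourage the first addition but do not guarantee that it is the last. I cannot say this will happen with your primers, but even occasional artefacts could inflate the rare microvariants you want to count, and a ladder would not correct them. Stopping the enzyme costs very little.

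I would finish with 60°C for 45 minutes, cool the plates, and move them promptly, sealed and dark, to a −20°C freezer instead of the refrigerator. Carry them over frozen and thaw them just before setup. Add about 1 µL of product, diluted if needed, to 10 µL of deionized formamide containing size standard, heat at 95°C for three minutes, chill on ice and inject that day. Include a sequence-verified allelic ladder in each run and a known male control and blank on each plate, and call alleles within half a base of the ladder-calibrated positions.

As one further precaution, confirm each apparent microvariant by a fresh amplification injected the same day before it enters your frequency table. I am fairly confident this will give you clean peaks callable to the base, though much less sure how much harm refrigeration would actually have done.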